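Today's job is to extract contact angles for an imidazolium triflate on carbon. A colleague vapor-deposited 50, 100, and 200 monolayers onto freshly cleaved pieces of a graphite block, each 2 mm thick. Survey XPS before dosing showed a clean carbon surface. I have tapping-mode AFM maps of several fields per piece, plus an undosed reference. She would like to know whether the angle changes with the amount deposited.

I'll fit the droplet profiles at all three doses and read them as wetting on graphite. The identity of the surface would be in doubt with a thin evaporated carbon coating on something like indium tin oxide. An ionic liquid can displace such a film within a hundred or two hundred monolayers, leaving droplets on the support despite good initial XPS. These pieces are graphite all the way through, so there is no coating to lose and no second material to uncover. I have no reason to hunt for a survival limit or drop the highest dose.

I'll level each map, select isolated droplets on flat terraces, and measure height H and base radius a. For a spherical cap, the angle is θ = 2 arctan(H/a). As usual, I'll check that trace and retrace agree, so I know the tip isn't dragging liquid. Then I'll report the mean angle and the spread between fields for each dose, with droplet sizes alongside, and see whether any trend exceeds that spread.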